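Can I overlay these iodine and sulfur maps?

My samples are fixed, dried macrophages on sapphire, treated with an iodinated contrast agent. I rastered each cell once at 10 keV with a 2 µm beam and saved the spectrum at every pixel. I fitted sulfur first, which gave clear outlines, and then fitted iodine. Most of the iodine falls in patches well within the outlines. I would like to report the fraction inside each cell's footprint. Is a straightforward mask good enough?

Two elemental maps can be overlaid directly when they show the cell in the same physical state. That can fail when an outline is scanned at about 5 keV and the label is scanned afterwards, because even a fixed, dried cell may shrink during the first exposure. Not every lab finds this, but people using two energies should record the label first and check cell size with before-and-after photographs.

You rastered each cell once, at 10 keV. The sulfur and iodine values at each pixel come from the same spectrum, so the cell had no opportunity to change between them. The order in which you fitted the elements has no effect on the specimen.

Go ahead with the mask. Threshold the fitted sulfur map, sum the background-subtracted iodine within it, and divide by the total for that cell and its immediate surroundings. Apply the same threshold rule throughout, and treat signal within about a beam width of the edge as ambiguous. You need no registration or additional scan. Keep the word "footprint" in your report, since a projected image does not give depth.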